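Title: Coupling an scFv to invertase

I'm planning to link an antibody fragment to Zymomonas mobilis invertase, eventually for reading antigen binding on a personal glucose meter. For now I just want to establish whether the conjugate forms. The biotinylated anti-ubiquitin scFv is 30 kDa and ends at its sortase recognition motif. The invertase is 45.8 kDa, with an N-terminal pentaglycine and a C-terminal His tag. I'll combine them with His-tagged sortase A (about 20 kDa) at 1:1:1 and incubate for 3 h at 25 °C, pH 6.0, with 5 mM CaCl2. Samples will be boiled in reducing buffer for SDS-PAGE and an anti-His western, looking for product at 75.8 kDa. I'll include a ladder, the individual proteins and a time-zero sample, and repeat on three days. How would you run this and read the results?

I first want to know what else the anti-His antibody will see. Sortase runs near 20 kDa and invertase near 46 kDa. Sortase also forms a thioester with the scFv, giving about 50 kDa, although boiling with reductant should destroy much of it. Could a byproduct reach 76 kDa? Sortase joined to invertase would be about 66 kDa, but invertase has no recognition motif to drive that reaction. Sortase carrying two scFvs would be about 80 kDa, but requires successive inefficient side reactions, which are unlikely to compete with equimolar pentaglycine. Reduction and boiling should also remove disulfide-linked and noncovalent complexes.

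Next I consider the tags. Invertase keeps its His tag because it joins through the opposite end. Sortase discards everything after the motif's threonine, so biotin survives only if it lies upstream. I would check the exact terminus, since LPXTG works well with at least one following residue but poorly when its glycine is the free C-terminus.

The buffer matters mainly for yield. Calcium activates sortase but can precipitate with phosphate, so I would use MES without chelators. At pH 6.0 ligation will be slower than near neutrality, but a western needs only a few percent conversion.

I would run the plan as written, quenching time zero immediately in hot sample buffer and resolving everything on a roughly 10% gel, with the sortase kept on it. Given a usable motif, I expect a new His-positive band near 76 kDa at three hours, absent from time zero and the individual proteins, alongside plenty of unreacted invertase and sortase. I would read that as conjugate, and any faint band near 50 kDa as the likely scFv-sortase adduct. A streptavidin blot or a lane omitting invertase would be easy confirmation. Retained antigen binding and sucrose hydrolysis can be tested afterwards.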